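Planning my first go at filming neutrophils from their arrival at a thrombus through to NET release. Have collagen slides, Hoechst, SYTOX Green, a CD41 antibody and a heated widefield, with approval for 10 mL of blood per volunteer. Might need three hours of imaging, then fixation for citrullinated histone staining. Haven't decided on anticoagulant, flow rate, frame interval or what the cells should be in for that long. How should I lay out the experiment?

I'd film arrival and crawling in flowing hirudin whole blood, then switch to medium for the long NET recording. Treat these as pilot settings.

1. Use blood within an hour, keeping the stage at 37°C. Hirudin preserves calcium, whereas heparin can disrupt NETs. Choose recalcified citrate only if you want fibrin.
2. Label with CD41 (a nonblocking clone, ideally far red) and about 0.5 µg/mL Hoechst for ten minutes.
3. Grow thrombi at 500 to 1,000 s⁻¹ for about five minutes, then recruit and film at 100 s⁻¹ for 30 minutes. In a 1 × 0.1 mm channel, 100 s⁻¹ needs 10 µL/min. Check yours, since taller channels can exhaust 10 mL.
4. Switch without bubbles or pauses to warm, phenol red free RPMI with HEPES, 2% autologous plasma, hirudin and 100 to 200 nM SYTOX Green, at 50 to 100 s⁻¹. Finish migration measurements first, since removing blood tends to leave cells slower and directionless, probably as thrombus attractants fade. Compare tracks before and after switching so you don't mistake this for early NETosis.
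5. Image every 15 to 30 seconds during arrival, then every three minutes, with autofocus and minimal Hoechst exposure.
6. Gently perfuse 4% paraformaldehyde for 15 minutes, then permeabilise, block and stain for citrullinated H3 and ideally myeloperoxidase.

Include a positive control channel with 4 µM ionomycin, and leave some fields unfilmed to check for light damage. Score NETs by decondensation followed by extracellular DNA, since dead cells also take up SYTOX. Thrombi alone may yield few within three hours.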